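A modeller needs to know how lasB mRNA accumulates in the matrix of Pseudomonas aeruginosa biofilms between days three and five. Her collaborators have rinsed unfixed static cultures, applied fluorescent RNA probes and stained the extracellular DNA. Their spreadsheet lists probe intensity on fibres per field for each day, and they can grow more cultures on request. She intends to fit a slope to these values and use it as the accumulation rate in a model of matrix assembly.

Begin with what makes a pixel bright.

1. Let R be the amount of transcript originally on the fibres. Only a fraction a can bind probe. With brightness k per unit of labelled RNA and background B, the intensity is I = kaR + B.

2. In native matrix, the RNA is shielded by the DNA it is bound to. Thus a is near zero and I is approximately B, whatever R may be. The spreadsheet could give a flat slope despite real accumulation.

3. DNase I at dose d uncovers RNA and raises a. It also destroys fibres, leaving a fraction f of the RNA in place. Hence I − B = k a(d) f(d) R.

4. Without enzyme, a nearly vanishes, and with excess enzyme, f does. Their product therefore peaks at partial digestion.

5. Neither function is known, so the dose must be found experimentally. Expose fresh cultures to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, with magnesium and calcium, for 30 minutes at 37°C. Rinse, hybridise and counterstain. Take the lowest dose that yields distinct signal on continuous fibres, usually 0.05–0.1 mg/mL.

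6. Digestion may also change B by exposing sites for nonspecific binding. Estimate it from scrambled-probe and knockout samples digested in the same way.

7. Apply one dose, enzyme batch and set of imaging settings to every age. If k, a and f are then equal across days, they cancel, giving R(t)/R(3) = [I(t) − B(t)]/[I(3) − B(3)].

8. Provided day three is clearly above background, fit the slope to these ratios. It is a relative rate for accessible RNA, since a and f remain unknown.

The cancellation in step 7 is an assumption, as older matrix may digest differently. Repeat the series at a second dose and see whether the slope holds before putting it in the model.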